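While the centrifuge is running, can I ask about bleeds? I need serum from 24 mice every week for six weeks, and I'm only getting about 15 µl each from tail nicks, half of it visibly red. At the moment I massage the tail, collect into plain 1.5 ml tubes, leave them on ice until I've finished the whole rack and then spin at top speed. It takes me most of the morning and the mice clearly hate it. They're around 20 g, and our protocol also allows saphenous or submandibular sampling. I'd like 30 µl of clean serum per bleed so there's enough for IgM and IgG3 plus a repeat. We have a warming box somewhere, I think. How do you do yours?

I'd switch to saphenous bleeds and take 75 to 80 µl, which should give 30 µl of serum. The redness is probably haemolysis from massaging, icing and spinning too hard.

- Warm the mice for about five minutes with the box at 35 to 37°C, watching for overheating.
- Restrain in a ventilated tube, clip the leg and apply a little petroleum jelly so the blood beads.
- Puncture with a 25G needle and collect into a plain capillary or small serum gel tube without squeezing. Press with gauze, and alternate legs weekly.
- Let it clot for 30 to 60 minutes at room temperature, then spin at 2,000 g for ten minutes, or as the gel tube specifies. Batches of eight keep the timing even.
- Transfer the serum, respin if needed, and freeze in 10 µl aliquots, since IgM and IgG3 both dislike repeated thawing.

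That volume is about 5 to 6% of a 20 g mouse's blood, within usual weekly limits, but check your protocol's cumulative allowance and weigh them weekly.

Submandibular bleeding is quicker once someone has trained you, though it is easier to overshoot. Also check what your ELISAs need: at 1:100, 3 µl covers duplicate wells, so you may be able to take much less.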